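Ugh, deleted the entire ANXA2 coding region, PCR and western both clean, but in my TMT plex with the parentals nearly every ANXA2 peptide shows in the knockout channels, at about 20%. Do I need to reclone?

No, I wouldn't reclone. With the coding region gone and a clean PCR and western, this is almost certainly TMT co-isolation. Other peptides get fragmented alongside the parental ANXA2 peptides and contribute reporter ions to every channel, so a true knockout can easily read 20%. Seeing nearly every peptide doesn't mean the protein is there, since the parentals supply the identifications and background fills in the knockout channels.

To confirm, in order of effort:

1. Filter for spectra with precursor purity above about 90% and good reporter signal. The knockout ratio should fall, though rarely to zero.
2. Check that your reagent lot's isotope corrections were applied. Leakage from parental channels usually adds a few percent, mainly to channels one dalton away.
3. For a definitive answer, run unlabelled knockout digest by PRM, targeting three or four unique ANXA2 peptides. Inject it after a blank and before the parental to avoid carryover. If you only have the labelled mix, SPS-MS3 should shrink the signal.

If ANXA2 peptides do appear in the unlabelled digest, make a fresh lysate from well-washed cells, which addresses both sample mixing and traces of bovine annexin A2 from serum. Only reclone if human-specific peptides persist and a PCR inside the deletion turns positive.

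Your other fold changes will be compressed too, so treat them as underestimates.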